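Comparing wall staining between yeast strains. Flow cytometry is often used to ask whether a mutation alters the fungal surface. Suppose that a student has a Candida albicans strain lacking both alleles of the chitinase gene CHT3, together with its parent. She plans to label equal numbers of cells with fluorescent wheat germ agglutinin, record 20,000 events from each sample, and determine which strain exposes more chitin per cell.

The decisive choice is the growth medium. In YPD broth, whether at 30°C or 37°C, mutant cells remain connected after division. The instrument reads each group as one bright cell, lowering counts and inflating fluorescence. Longer incubation does not cure this, sonication is unreliable, and excluding the groups may bias the sample.

On nutrient-poor Winge agar, however, the defect is not evident. This medium contains 0.3% yeast extract, 0.2% glucose and 2% agar (w/v). Both strains are grown on it for 24 hours at 30°C, restreaked for a further 14 hours at 30°C, and transferred directly into PBS for washing. Liquid Winge is unsuitable because it can induce filaments.

The practice rests on limited qualitative evidence, so a few hundred particles per strain should be examined to confirm similar numbers of cell bodies per particle. Singlet fractions, gated by area against width in forward and then side scatter, should also agree.

Wall differences present in broth may not persist on plates, and results must state the medium and growth phase. Demonstrating the separation defect itself still requires YPD broth.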